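Low colony counts from a washed seedling root are easily mistaken for poor colonization. Clumping Bacillus strains, however, can build thick films that shear off in the rinse, so they are underrated beside dispersed strains. The count reflects both how much was present and how well it withstood handling, as does any measurement made after a cleanup.

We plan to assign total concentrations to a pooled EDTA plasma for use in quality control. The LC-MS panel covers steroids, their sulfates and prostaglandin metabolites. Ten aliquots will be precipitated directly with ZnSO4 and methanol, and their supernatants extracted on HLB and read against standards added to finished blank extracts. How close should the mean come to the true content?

This plan also describes a whole sample from the portion that survives a separation, so material inclined to enter the waste will be undercounted. Protein-bound analytes can leave in the pellet as clumped cells leave in the rinse, and standards added afterwards share none of that loss. Expect low values for affected compounds, however well the ten aliquots agree.

A short digestion before precipitation raises recovery, probably by releasing what the protein would trap. Shake the plasma with about 0.4 mg/mL proteinase K and 5 mM CaCl2 for 15 minutes at 37 °C. Do not substitute phosphoric acid, which can make recovery worse. Then precipitate, spin, and dilute the supernatant to about 25% methanol for HLB. Before assigning values, vary the digestion time to confirm that yields have levelled off, and correct for remaining losses by carrying internal standards and calibrators through the whole preparation.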